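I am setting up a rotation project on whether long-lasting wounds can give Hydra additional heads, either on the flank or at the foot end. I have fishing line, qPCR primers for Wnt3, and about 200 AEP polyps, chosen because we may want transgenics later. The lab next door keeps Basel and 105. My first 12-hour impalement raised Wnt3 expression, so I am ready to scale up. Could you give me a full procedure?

Get Basel from your neighbors before scaling up. Strain 105 also responds, but Basel is better characterized for this assay. AEP can give essentially no ectopic heads, however many you impale. All three strains raise Wnt expression, so your qPCR establishes only a wound response.

1. Start with a pilot of Basel and AEP side by side. The evidence for their difference is limited and concerns transverse wounds, so test both orientations.
2. Remove the head and foot immediately before inserting the line. Animals that keep their organizers still induce Wnt genes but do not form extra heads.
3. For flank heads, pass the line across the middle of the column and leave it for 12 hours.
4. For heads at the foot end, thread the column lengthwise to hold both cuts open for 12 hours. Then withdraw the line and cut off the oral half, keeping track of the aboral end. Skipping this cut gives few or no ectopic heads even in Basel, probably because the oral wound regains its inhibitory ability first.
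5. Include transversely impaled Basel lacking head and foot in every run as the positive control. Impale intact animals as the negative control.
6. In another amputated group, withdraw the line immediately. This tests your question about wound duration, and you should expect fewer ectopic tentacles.
7. Four days after injury, count ectopic tentacles on each animal. Record everything from lone tentacles to complete heads.
8. To test TCF dependence, let additional animals recover in 5 µM iCRT14 or 0.05% DMSO. The inhibitor should lower the count.
9. Use your pilot frequencies to choose the final sample sizes.

If Basel responds while AEP does not, suspect the background before your technique. Test the parental stock of any future reporter the same way. Failure here does not rule out AEP for ordinary regeneration, grafting or drug-induced head formation.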